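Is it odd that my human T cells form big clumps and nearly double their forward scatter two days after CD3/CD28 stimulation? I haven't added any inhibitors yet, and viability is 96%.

No, that is just what well-activated T cells look like at two days. They enlarge into blasts before dividing, which raises forward scatter, and cluster through LFA-1 and ICAM-1 adhesion. With 96% viability, you can carry on.

Rapid division is about to start, so keep them around 0.5 to 1 million cells/mL, feeding every two days or so with 30 to 100 IU/mL IL-2 if you are expanding them. Before counting or staining, pipette gently to disperse the clumps and remove any magnetic beads. Widen your scatter gate to include the blasts, and exclude doublets.

When you add inhibitors, dose at stimulation to study activation, or from about now to study expansion, with a matched vehicle control either way.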